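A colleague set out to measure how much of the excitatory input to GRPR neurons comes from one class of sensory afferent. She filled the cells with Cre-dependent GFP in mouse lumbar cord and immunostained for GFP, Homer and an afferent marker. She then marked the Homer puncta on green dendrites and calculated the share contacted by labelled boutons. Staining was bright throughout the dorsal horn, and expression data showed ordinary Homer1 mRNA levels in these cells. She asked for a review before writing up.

The count needs repeating with a different postsynaptic marker. On GRPR neurons, Homer is very weak at many excitatory synapses, and spines often show no punctum. Bright neighbours and normal mRNA offer no reassurance, because both coexist with this unexplained weakness. Her total is too low by an unknown amount, and her fraction could err in either direction if the missed synapses favour certain inputs. She should proceed as follows.

1. Co-inject about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl. Deliver this into lumbar cord, 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. For a CreERT2 line, give tamoxifen four to five days after surgery. Perfuse with 4% formaldehyde at roughly 18 days.
3. Stain 60 µm sections for GFP and the afferent marker, leaving red for tagRFP. Add Homer to some.
4. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, ideally with Airyscan.
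5. Hide the afferent channel and mark tagRFP puncta in spines and shafts, using only dendrites expressing both constructs. Most of their spines should contain one.
6. Where dendrites overlap, choose one punctum per 3 µm grid square by a fixed rule. Collect at least 100 per region, across several regions and sections per mouse.
7. Reveal the afferents and divide apposed puncta by sampled puncta. If sampling covered only the termination band, call the result band-specific or multiply it by the share of the cells' puncta lying there.

Scoring tagged puncta that lack Homer will estimate what her first attempt missed. Because overexpressed PSD95 can alter synapses and may not label them all, she should also confirm that puncta face glutamatergic boutons and compare spine density with fill-only controls.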